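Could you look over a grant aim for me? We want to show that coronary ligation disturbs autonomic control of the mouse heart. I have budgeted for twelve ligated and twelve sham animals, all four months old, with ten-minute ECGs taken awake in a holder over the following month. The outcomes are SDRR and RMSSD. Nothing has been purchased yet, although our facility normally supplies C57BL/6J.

Most people would take the facility's C57BL/6J, and that risks a false negative. In a holder, these mice already have fast, very regular heartbeats, probably from sympathetic predominance, so infarction has little variability left to remove.

Write the aim around C57BL/6 × 129 F1 hybrids, such as B6129SF1/J. Their baseline is roughly three to four times higher, which leaves room for a fall of about 60–80%. Both backgrounds finish at similar values, so the starting point sets your effect size.

The evidence is narrow and other laboratories' findings are mixed, so include a pilot of both backgrounds in your holder. Confirm a severalfold gap that disappears ten minutes after intraperitoneal atropine (0.5 mg/kg) plus propranolol (1 mg/kg). Then recalculate your group size from the hybrids' spread, powering for less than a 60% fall.

Revise the budget too, because about half of ligated hybrids may die. Six survivors of each sex require about fifteen males and twelve females, plus shams. Compare the groups on days 3, 7, 14 and 28.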